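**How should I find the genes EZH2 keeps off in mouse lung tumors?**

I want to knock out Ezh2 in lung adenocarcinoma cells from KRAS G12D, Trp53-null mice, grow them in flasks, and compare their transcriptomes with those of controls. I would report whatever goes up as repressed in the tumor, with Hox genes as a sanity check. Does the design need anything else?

An expression difference comes from the knockout acting in a particular growth setting. In this cancer, losing Ezh2 turns Hox genes up in monolayers and leaves them silent in tumoroids and tumors, so flasks would give you hits that the tumor lacks. Foxp2 goes up in all three.

Make one knockout-versus-control comparison in tumoroids and another in freshly sorted tumor cells. Take as candidates the handful of genes rising in both (log fold change above 0.5, FDR below 0.05), and make Foxp2 your sanity check.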